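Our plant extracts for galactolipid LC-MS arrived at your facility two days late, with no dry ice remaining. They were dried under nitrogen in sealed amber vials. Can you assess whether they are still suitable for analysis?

They are probably still suitable. Dry extracts sealed under nitrogen and protected from light generally tolerate a couple of days at room temperature, and yours would have been cold for part of the journey. I can't confirm their condition without a test injection, but I wouldn't start extracting again yet. They should stay sealed at −80°C until then, and reach room temperature before opening to avoid condensation.

The main risk is oxidation, because MGDG and DGDG are rich in polyunsaturated fatty acids. That is less likely if the vials were capped under nitrogen and the solvent contained an antioxidant such as 0.01% BHT. Hydrolysis is a smaller concern unless moisture remained or a cap leaked. Please send those preparation details, and say whether the tissue was quenched in hot isopropanol, since lipase activity during extraction can resemble shipping damage.

The quickest check is to inspect the seals and run two or three representative samples, ideally beside a retained aliquot that stayed frozen. Failing that, a fresh extract of similar tissue gives a rough reference. The signs of damage are loss of highly unsaturated species, such as MGDG 36:6, relative to more saturated ones, more oxidised forms at 16 or 32 Da higher, and increased lyso-galactolipids and free fatty acids. Some of these occur naturally, especially in wounded tissue, so their presence alone doesn't mean failure.

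If the major species agree with the retained aliquot within normal analytical variation, roughly 15 to 20%, and breakdown products remain minor, go ahead with the full set in randomised order with pooled quality controls. With slight oxidation, comparisons of abundant species within this shipment may still be useful, but avoid combining them with other batches.

If losses are substantial or uneven, or your targets are oxidised galactolipids themselves, use backup extracts or frozen tissue. Send any replacements early in the week, with enough dry ice for five days.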